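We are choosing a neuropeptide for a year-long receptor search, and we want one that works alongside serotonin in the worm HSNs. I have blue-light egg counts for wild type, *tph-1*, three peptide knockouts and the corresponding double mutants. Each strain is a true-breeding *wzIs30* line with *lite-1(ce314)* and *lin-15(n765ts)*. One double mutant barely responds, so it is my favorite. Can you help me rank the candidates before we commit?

A ranking from these counts could favor the mutant whose HSNs are most easily damaged by the transgene, sending you after the wrong receptor. Homozygous *wzIs30* disrupts HSN development in some animals, and your controls cannot cancel a susceptibility that differs between genotypes. How much this changes counts is unknown, so remeasure before ranking.

For every single mutant, double mutant and control, mate transgene-homozygous males to otherwise identical hermaphrodites lacking the transgene. Pick YFP-positive late L4 daughters, which are heterozygous, and repeat the crosses for each experiment. After 24 hours on all-trans retinal, test about 20 per group with 60 seconds of blue light, alongside no-retinal controls. Record counts, latency and nonresponders.

Examine HSN cell bodies, processes and vulval synapses in every genotype, including later rescue lines. Favor a peptide whose double mutant has normal HSNs yet responds much less than either single mutant. Serotonin loss alone leaves evoked laying essentially intact, so the doubles can reveal hidden contributions. Where HSNs remain abnormal, treat the signaling role as unresolved.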